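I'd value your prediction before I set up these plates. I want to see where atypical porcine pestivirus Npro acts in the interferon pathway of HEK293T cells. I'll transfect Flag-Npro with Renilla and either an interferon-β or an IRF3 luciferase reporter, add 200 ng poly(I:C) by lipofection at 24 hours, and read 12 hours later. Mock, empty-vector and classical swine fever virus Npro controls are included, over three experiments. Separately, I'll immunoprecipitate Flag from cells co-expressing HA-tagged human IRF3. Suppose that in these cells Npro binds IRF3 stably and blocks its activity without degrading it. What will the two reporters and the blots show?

Both firefly reporters depend on active IRF3. Lipofected poly(I:C) reaches cytosolic RIG-I and MDA5, so the scarcity of TLR3 in HEK293T cells should not prevent induction. Without inhibition, Npro wells would match stimulated empty-vector wells, and a general loss of expression would also lower raw Renilla.

A pig virus protein might behave differently with human partners, but binding and inhibition are stipulated in these cells. Host species therefore limits extrapolation to pigs without changing this prediction.

HA-IRF3 runs near the antibody heavy chain, which could mimic co-precipitation. That band would also appear in the empty-vector precipitate, and Flag peptide elution or a directly conjugated HA antibody avoids it.

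Poly(I:C) should thus raise both normalised reporters well above mock in empty-vector cells, while Flag-Npro should markedly blunt both responses. The Flag precipitate should contain Npro and HA-IRF3, with little or no HA-IRF3 in the empty-vector precipitate, and input IRF3 should remain unchanged. Classical swine fever virus Npro should also suppress both reporters, but is expected to lower IRF3 abundance through degradation. Together, these results would support inhibition at IRF3 without degradation, though they would not identify which step of its activation or function is blocked.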